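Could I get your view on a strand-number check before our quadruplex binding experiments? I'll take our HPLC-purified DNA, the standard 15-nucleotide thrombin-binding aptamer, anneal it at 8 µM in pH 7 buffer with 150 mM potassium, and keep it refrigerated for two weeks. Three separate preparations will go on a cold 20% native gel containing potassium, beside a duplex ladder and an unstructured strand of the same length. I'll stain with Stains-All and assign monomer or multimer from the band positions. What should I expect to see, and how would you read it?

You will most likely see one dominant band, the intramolecular two-quartet fold, running near or somewhat ahead of the unstructured strand. With a melting temperature around 50 °C in potassium, it should stay folded in your cold, potassium-containing gel.

Two weeks of refrigeration could in principle let multimers accumulate, but I doubt it will here. The aptamer folds on itself within about a second, whereas assembly from separate strands is slow at 8 µM and would have to compete with that stable fold. Runs of only two guanines offer little reward for doing so, and the loops covering both quartets discourage stacking. I would worry more at hundreds of micromolar or with a parallel quadruplex with exposed faces.

Detection should also be adequate. A 10 µL load contains 80 pmol, or roughly 380 ng, and Stains-All needs something like tens of nanograms per band. You should see a substantial second population, although a few percent could escape notice.

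The main interpretive risk is reading the ladder as a mass scale, since shape and bound ions also affect mobility. The monomer need not run at seven or eight base pairs. Your same-length strand is the more useful reference, because a dimer has twice its mass and should be noticeably retarded in 20% acrylamide relative to the compact monomer.

Go ahead as planned. If all three preparations give a single band level with or ahead of the unstructured strand, read that as predominantly monomeric, which I am fairly confident you will find. A reproducible additional, slower band would suggest a multimer, though its position would not tell you how many strands it contains.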